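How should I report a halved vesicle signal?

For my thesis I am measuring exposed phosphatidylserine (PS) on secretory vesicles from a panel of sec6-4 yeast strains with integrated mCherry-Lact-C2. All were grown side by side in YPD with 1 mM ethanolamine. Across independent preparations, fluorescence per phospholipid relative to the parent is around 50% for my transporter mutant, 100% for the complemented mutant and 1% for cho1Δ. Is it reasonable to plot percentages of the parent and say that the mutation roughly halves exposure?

Yes, your data support that reading.

Percentages of the parent become misleading when vesicles carry substantial Lact-C2 signal that has nothing to do with PS. This is a particular concern in synthetic medium, where it can account for over half of the parent's fluorescence and must be subtracted before strains are compared. Your panel includes cho1Δ, which makes no PS, grown in the same medium with the same probe. It reads about 1%, so there is effectively no background to hide a larger loss. Allowing for it would move your answer by about half a percentage point.

Go ahead with the usual analysis.

1. Verify that each strain gives a clean phospholipid peak in the same fractions as Pma1, and that this peak depends on the temperature shift.

2. Calculate fluorescence per phospholipid over the peak and adjacent fractions, selecting them consistently across strains.

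3. Within each independent preparation, calculate 100 × strain / parent.

4. Plot the individual percentages with their mean and a confidence interval. Keep all the strains in the figure so that readers can see the full range of the assay.

5. Test the mutant against the parent and cho1Δ, treating preparations as the replicates. Differences from both support a partial loss, and the complemented strain ties that loss to your gene.

You can then write that exposed PS on low-density secretory vesicles, as estimated by Lact-C2 binding, is about half the parental level. Keep the phrase about Lact-C2 binding, because converting fluorescence to PS assumes a proportional response.

If the thesis goes on to claim that the transporter flips PS, you will also need total vesicle PS. A vesicle that receives less PS can expose less of it even when flipping is normal. For the statement you proposed, the simple percentages are enough.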